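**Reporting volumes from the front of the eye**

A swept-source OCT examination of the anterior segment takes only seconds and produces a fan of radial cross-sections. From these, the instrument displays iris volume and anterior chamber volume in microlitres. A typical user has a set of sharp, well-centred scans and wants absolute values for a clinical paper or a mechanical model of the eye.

Sharp scans can still be outlined wrongly. Software routinely clips the dim iris root and the pupil margin, losing about 7-10% of the iris, and repeat scanning reproduces the loss. The chamber reads only about 1% high and is often usable. Before reporting iris volume, extend each slice's outline to the ciliary body junction and pupil edge, have it checked, and recalculate. If only numbers survive, add about 3-3.5 µL and call the result an estimate. This allowance rests on one software version in older adults, so elsewhere derive your own by retracing some scans.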